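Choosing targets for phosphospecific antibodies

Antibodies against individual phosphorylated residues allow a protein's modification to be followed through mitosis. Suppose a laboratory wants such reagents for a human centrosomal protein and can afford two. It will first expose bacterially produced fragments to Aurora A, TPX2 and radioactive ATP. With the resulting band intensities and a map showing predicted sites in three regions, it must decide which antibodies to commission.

Delay the order until every negative fragment with predicted sites has been assayed beside a shorter piece retaining them, with matched loading and full controls. Buying antibodies only against the brightest region could overlook a worthwhile target, because a blank fragment can yield a piece that labels well. This is established only for one kinesin fragment pair with Aurora B, so test it here.

A positive piece supplies a candidate, which still requires confirmation in native protein. Identify its residue by alanine substitution or mass spectrometry, and add it to the antibody shortlist.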